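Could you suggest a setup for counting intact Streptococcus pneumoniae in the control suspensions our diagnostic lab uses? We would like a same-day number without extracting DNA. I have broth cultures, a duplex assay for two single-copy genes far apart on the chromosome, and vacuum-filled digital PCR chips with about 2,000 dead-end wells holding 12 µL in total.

Put the bacteria into the wells before they touch any PCR reagent. Pneumococci are prone to lysis, and a cell that breaks in a premixed reaction can send its targets to different wells. Hurrying merely reduces the time available for this. A cell that breaks after confinement still gives a double positive.

1. Confirm that your medium permits amplification and that the chip accepts a second addition without washout.
2. Load 2.5 µL of fresh medium containing roughly 250 cells.
3. Follow with 8 µL of reagents, including 5 µL of 2x master mix.
4. Seal with oil at once and cycle, starting with 10 minutes at 95°C.
5. Calculate mean cells per well as ln[q0/(qA × qB)], where qA and qB are the fractions negative for each gene and q0 is the fraction negative for both.

This approach comes from gonococci, and its benefit for your organism needs checking against a premixed aliquot and plates. Remember that a pair or chain of cocci will count as one unit.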